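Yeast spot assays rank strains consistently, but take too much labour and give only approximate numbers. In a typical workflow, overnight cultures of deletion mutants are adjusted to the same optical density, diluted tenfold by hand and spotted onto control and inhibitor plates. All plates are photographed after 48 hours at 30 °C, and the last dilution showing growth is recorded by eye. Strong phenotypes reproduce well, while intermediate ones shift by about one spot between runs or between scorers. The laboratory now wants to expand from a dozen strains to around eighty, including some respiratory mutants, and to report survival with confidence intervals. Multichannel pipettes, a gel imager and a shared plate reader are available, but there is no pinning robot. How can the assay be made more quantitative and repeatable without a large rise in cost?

The best upgrade is to count colonies in the spots. Scoring the last tenfold dilution makes a one-spot disagreement a tenfold error, whereas counts give survival directly and need only a multichannel pipette and the imager.

- Grow strains in 96-well format to the same growth phase, allowing longer for respiratory mutants. Include wild type and a known sensitive strain on every agar plate, and vary positions between runs.
- Adjust to an OD600 of about 0.1 and make six fivefold dilutions, mixing and changing tips at each step. Precise OD matching is unnecessary because each culture has its own control.
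- Spot 5 to 10 µL of the same dilutions in duplicate onto control and inhibitor agar. Use rectangular plates of equal volume and age, dried well so that drops stay separate.
- Image at 24 to 48 hours, before colonies merge, and again at 72 to 96 hours for slow growers. Use glucose medium, since respiratory-deficient strains cannot grow on glycerol.
- Count spots containing roughly 5 to 40 colonies in Fiji, with fixed settings and coded strain names.

Survival is CFU per mL on inhibitor divided by CFU per mL on control. Run at least three independent cultures on different days, calculate a t-based 95% interval on the log ratios and back-transform it. Duplicate spots are not independent replicates, and zero counts should be reported as below the detection limit. For tighter estimates on key strains, spread whole plates with 100 to 200 colonies.

If the inhibitor mainly makes colonies smaller, counts will miss the effect. In that case, measure background-subtracted spot intensity at one unsaturated dilution, or run plate reader growth curves and compare treated with untreated area under the curve. Growth curves are also the least laborious way to screen all eighty before counting the hits, although they measure growth rather than survival.

Pilot the method on the existing dozen strains first, choosing a dose that separates the intermediate phenotypes.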